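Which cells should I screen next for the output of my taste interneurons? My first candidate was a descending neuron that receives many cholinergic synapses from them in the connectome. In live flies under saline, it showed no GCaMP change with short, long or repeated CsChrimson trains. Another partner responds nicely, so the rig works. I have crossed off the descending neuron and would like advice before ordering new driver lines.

Dropping a silent candidate once the positive control works is common, but that control only validates stimulation. Inhibition can still erase the response in your descending neuron, so retest it before ordering anything.

Image its dendrites at the contact site in saline. Apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes to block GABA-A, GABA-B and glutamate-gated chloride signaling, then deliver identical trains in the drugs. Try raising picrotoxin to 300 µM too, as the doses are only a starting point drawn from one connection. Analyze axons separately, because they may show little.

Expect spontaneous activity. Give the same bath to flies without the CsChrimson driver, accept only events locked to the light, and compare per-fly averages from about 10-20 animals per group.

A response missing from those controls puts the neuron back on your list as a functional target, though not necessarily a direct one. Report its silence in saline as well. If it stays flat, widen the screen but mark it undecided.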